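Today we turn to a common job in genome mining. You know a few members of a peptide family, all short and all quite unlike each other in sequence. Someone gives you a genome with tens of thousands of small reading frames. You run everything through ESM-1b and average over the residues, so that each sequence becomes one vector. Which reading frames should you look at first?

Look at those with the smallest Manhattan distance to your queries. Subtract the raw vectors, take absolute values, and add them up. Euclidean works too, but don't normalize first, or you are back to cosine. And cosine, everyone's habit, throws away length. With this many competitors, it can lose a genuine relative no matter which query you use, so finding nothing tells you very little. Labs disagree about how widely this holds, so try it yourself. Hide a known member in a whole genome, and see whether the others bring it into the top five.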